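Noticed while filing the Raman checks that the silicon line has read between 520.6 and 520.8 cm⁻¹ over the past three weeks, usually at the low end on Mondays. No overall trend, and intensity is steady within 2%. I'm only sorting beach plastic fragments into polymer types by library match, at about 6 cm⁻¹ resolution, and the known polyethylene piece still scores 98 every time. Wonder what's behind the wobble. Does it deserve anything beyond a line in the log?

A line in the log is all it needs. Silicon sits at about 520.7 cm⁻¹, so you're within 0.1 cm⁻¹ of the expected value, which is very good stability. That is a sixtieth of your resolution and far too small to affect a polymer library match, as your polyethylene score confirms.

The likeliest cause is temperature. If the heating or air conditioning is turned down over the weekend, or the instrument is switched off, the spectrograph and laser start Monday in a slightly different thermal state, which nudges the wavenumber scale. The rest is probably ordinary scatter in locating the peak, since the software estimates its centre to a fraction of a detector pixel. With only three Mondays and readings rounded to a tenth, the weekly pattern could also be coincidence.

I'd write something like "Si 520.6 to 520.8 cm⁻¹ over three weeks, tending low on Mondays, no trend, intensity within 2%, PE match 98, no action needed." Keep your usual warm-up, and don't add recalibrations to chase the last decimal place. If the log has no action limit yet, 1 cm⁻¹ either side of 520.7 is a reasonable one for this work, unless your lab or the manufacturer specifies something tighter.

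It would deserve another look if you saw a steady drift, a sudden step that persisted, or a clear fall in intensity or the polyethylene score. In that case, let the instrument warm up fully, refocus and repeat the silicon measurement, then recalibrate if the position is still off.

When a beach fragment matches poorly, weathering, pigment or surface fouling is far more likely to be responsible, and cleaning it or shaving a fresh surface often helps. You can carry on sorting as you are.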